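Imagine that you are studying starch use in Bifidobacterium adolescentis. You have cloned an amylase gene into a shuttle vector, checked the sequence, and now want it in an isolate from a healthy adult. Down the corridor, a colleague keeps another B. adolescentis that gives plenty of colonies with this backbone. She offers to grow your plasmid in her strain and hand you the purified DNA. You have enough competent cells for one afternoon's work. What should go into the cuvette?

Use plasmid grown in dam⁻ dcm⁻ E. coli, which lacks the methylation that everyday cloning strains add.

Why turn down her offer? Methylation protects only when it covers the sequences that your recipient's enzymes recognise, and two isolates of one species often recognise different ones. Her strain may therefore shield nothing that matters. Its marks may even invite attack by enzymes that cut methylated DNA. That explanation is inferred, and we don't know how widespread the effect is, but borrowed methylation can leave you worse off than having none.

The donor you would really like is your own isolate, with restriction disabled and methylation preserved. Think roughly a hundred to a thousand times more colonies, although that will vary and matters less if restriction is inactive.

Her strain needs evidence, either a compatible methylome or a direct test. Split one batch of your isolate, and pulse equal amounts of her prep and the unmethylated prep, three times each, alongside cells without DNA. Multiply micrograms by the fraction plated, and divide the colony count by that number. Switch only if hers wins.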